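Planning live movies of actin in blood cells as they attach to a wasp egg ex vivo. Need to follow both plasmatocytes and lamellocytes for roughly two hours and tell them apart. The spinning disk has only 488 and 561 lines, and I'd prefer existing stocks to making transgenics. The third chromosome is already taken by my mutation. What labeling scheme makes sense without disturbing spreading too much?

I'd use the GFP-tagged moesin actin-binding domain expressed from the sqh promoter (sGMCA) for actin, with MSNF9mo-mCherry (msn-mCherry) to mark lamellocytes. Both cell types will be green, with lamellocytes also red. This reporter is generally well tolerated and avoids Hml-Gal4, which fades as lamellocytes differentiate. Ask for X or second chromosome insertions, and confirm their locations before crossing.

If the signal is too weak, try UAS-Lifeact-GFP with a broad driver such as second chromosome Act5C-Gal4. Keep to one copy of each, since high Lifeact levels can alter actin. Either way, compare spread area with unlabeled cells using phalloidin.

Collect hemocytes about 24 to 48 hours after parasitization, and take eggs from separate, freshly infested hosts, before they hatch or melanize. Image in Schneider's medium in a humidified glass-bottom dish at 22 to 25°C. Start with 100 ms exposures at low power, 1 µm steps and a green stack every 30 to 60 seconds. Red every five minutes is enough for identity. Transitional cells also express msn-mCherry, so score size and shape too.

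Stick the egg to poly-L-lysine-coated glass before adding cells, because drift can ruin a long movie. If the medium darkens, add a little phenylthiourea to block melanization.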